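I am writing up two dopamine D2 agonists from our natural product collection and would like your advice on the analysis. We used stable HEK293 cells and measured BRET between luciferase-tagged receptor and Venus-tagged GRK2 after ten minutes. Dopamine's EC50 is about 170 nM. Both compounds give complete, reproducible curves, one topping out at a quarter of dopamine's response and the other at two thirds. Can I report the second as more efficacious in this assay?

The standard approach is to compare plateaus, which fails when spare receptors let weak agonists saturate a sensor, as can happen with GαoA activation. Your assay measures GRK2 arriving at the receptor itself, with little amplification, so go ahead. Fit both curves with free maxima, normalise to dopamine, and compare the maxima across independent experiments. If the difference is significant, report both as partial agonists for GRK2 recruitment, with the second more efficacious. Assay behaviour varies among labs, so confirm that aripiprazole stays low as your routine control.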